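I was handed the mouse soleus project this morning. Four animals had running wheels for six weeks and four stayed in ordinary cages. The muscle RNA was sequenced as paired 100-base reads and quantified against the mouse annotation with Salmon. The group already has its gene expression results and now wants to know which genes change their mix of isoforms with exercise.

Reads fitting several isoforms inflate count variance, so I need Salmon's Gibbs resamples. I'll import with catchSalmon, compute `catch$counts / catch$annotation$Overdispersion`, filter, normalize, and run glmQLFit and diffSplice (edgeR 4.6 or later). With four mice per group, that should control false discoveries and find far more than satuRn. Division also helps limma and DEXSeq, but barely helps DRIMSeq and worsens satuRn's rankings, so any satuRn run gets raw estimates. Other labs' results are mixed, so I'll check that division returns ambiguous transcripts to the trend of biological variation against abundance.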